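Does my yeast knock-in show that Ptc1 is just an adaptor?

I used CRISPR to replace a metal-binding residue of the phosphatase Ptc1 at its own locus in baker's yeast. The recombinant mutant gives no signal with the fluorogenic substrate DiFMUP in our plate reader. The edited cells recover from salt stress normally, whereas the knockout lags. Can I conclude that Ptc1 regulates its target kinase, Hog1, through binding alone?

Best answer: You first need to test the mutant on Hog1. A weakened metal site can fail on an artificial substrate yet still process its natural partner, although how often is unclear. Give phosphorylated Hog1 a long incubation with mutant, wild type, or buffer, then blot for phosphorylated and total Hog1. The mutant is inactive only if that ratio stays at the buffer level while wild type lowers it. Otherwise, knock in another substitution that passes. Normal recovery with a validated allele, while Hog1 stays hyperphosphorylated, would support a noncatalytic role.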